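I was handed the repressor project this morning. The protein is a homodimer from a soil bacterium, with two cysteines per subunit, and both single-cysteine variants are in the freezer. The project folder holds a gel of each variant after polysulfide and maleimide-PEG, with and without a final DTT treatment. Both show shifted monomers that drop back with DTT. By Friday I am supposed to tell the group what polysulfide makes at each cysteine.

Most people would start by measuring the shifted bands and calling them persulfide. I can only claim sulfur incorporation from them, because labeling can split a sulfur bridge between subunits. Either variant could have been all covalent dimer and still look like this. I need to see the protein before labeling, so I will repeat the treatment and run an unlabeled aliquot alongside, unboiled and non-reducing. For each variant, that lane gives me crosslinking as dimer intensity over dimer plus monomer. Until then, my slide will say "persulfide or labile sulfur bridge."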